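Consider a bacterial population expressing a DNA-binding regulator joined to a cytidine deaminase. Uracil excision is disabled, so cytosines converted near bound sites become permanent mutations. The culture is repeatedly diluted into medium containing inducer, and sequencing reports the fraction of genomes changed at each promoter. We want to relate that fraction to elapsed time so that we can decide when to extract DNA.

The repeated dilution matters, because it means that the marked cells are reproducing in competition. Conversion alone, at rate k, would give an edited fraction p = 1 − exp(−kt), which assumes that all lineages grow equally fast.

Suppose instead that carriers have a fractional growth deficit s, caused by edits anywhere in their genomes. While other cells multiply by 2^g, carriers multiply by 2^((1−s)g). Without new editing, the odds p/(1 − p) are therefore multiplied by 2^(−sg). With hypothetical values of s = 0.15 and g = 10, 40% becomes about 19%.

Signal falls whenever this loss outruns new editing. Since the cost belongs to the whole genome, all targets can fall together while induction continues. Selection remains the probable explanation for such declines rather than a proven one.

Neither k nor s is known beforehand, so locate the maximum experimentally. Save pellets before, at and after 24 hours, Sanger sequence several strong and weak targets, and score each at its most edited base. Sequence genomes from the best time. Lacking a pilot, use 24 hours provisionally.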